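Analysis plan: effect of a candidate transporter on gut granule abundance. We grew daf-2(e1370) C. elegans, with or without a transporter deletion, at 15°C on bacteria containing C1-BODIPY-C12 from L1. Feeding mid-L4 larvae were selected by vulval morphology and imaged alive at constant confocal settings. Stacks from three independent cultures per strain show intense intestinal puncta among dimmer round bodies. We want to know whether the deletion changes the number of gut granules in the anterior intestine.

The intense puncta will be scored as gut granules, following the usual interpretation. That reading fails in newly formed daf-2 dauers, whose bright structures are mainly lipid droplets. Our animals carry daf-2, but they developed at 15°C and were imaged as feeding L4s. At this stage the dye marks gut granules strongly and droplets weakly, so the standard analysis applies.

1. Files will be coded to conceal genotype, and the first two intestinal rings will be outlined in each stack.
2. An intensity threshold separating intense puncta from dim bodies will be chosen on a set of control images, then applied unchanged throughout.
3. Objects above the threshold will be counted in three dimensions, so that a granule spanning several slices is counted once. Touching objects will be split and the outlines inspected by eye.
4. Counts per animal will be averaged within each culture, and strains will be compared using cultures as replicates.

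We will report the difference in labelled gut granule number with its confidence interval, together with the stage, growth temperature and feeding protocol.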